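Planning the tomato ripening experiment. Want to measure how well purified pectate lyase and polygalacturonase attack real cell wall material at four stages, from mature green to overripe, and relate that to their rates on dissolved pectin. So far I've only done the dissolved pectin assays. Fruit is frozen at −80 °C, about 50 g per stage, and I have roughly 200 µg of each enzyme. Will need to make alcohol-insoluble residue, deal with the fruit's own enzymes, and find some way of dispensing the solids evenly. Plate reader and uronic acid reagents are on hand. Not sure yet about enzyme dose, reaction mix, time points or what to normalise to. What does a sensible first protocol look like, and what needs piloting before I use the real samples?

I'd measure uronic acid released from a wall suspension, working out the conditions on shop-bought green and ripe tomatoes first.

Grind 20 g of frozen, peeled pericarp per stage in liquid nitrogen, keeping independent fruit pools if possible. Boil in four volumes of 95% ethanol for 20 minutes, wash with 70% ethanol until sugar-free, then with acetone, and dry. Expect roughly 200 to 400 mg. Tomato wall enzymes can survive this, so if enzyme-free pilot samples keep releasing pectin, add a Tris-buffered phenol treatment in the hood.

Mill finely, hydrate overnight in the cold at 5 mg/ml, and dispense 200 µl portions from a stirred suspension with wide-bore tips. Dry and weigh ten portions, using larger ones if necessary, aiming for under 10% variation. Prewash with assay buffer and measure the pectin removed, since ripe walls shed plenty unaided.

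Use 1 mg residue in 500 µl with 0.1 mg/ml BSA, shaking at 30 °C. Unless your enzymes prefer otherwise, try 50 mM acetate at pH 4.5 for polygalacturonase, and 50 mM Tris at pH 8 with 0.5 mM calcium chloride for lyase. Pilot 0.01, 0.1 and 1 µg enzyme at 0, 15, 60 and 240 minutes, then choose a dose giving linear release. At 0.5 µg per tube, four stages, four times and triplicates use only 24 µg.

Include enzyme-free blanks for every stage and time, especially at pH 8, where pectin breaks down and de-esterifies slowly by itself. Chill, spin and transfer supernatants straight to the m-hydroxybiphenyl assay, with galacturonic acid standards and a correction for sugar browning. Absorbance at 235 nm in UV plates confirms lyase action.

Report initial release per µg enzyme, and the percentage of each residue's total uronic acid released. Compare with dissolved pectin in matching buffers, using reducing ends or 235 nm absorbance for both substrates, because solubilisation doesn't count cuts. If green walls resist attack, try a de-esterified portion, since both enzymes prefer unmethylated pectin.

Low wall rates could also reflect enzyme sticking to cellulose, though this may not apply to pectinases. To check during the pilot, assay spun supernatants for remaining enzyme and try BSA up to 3% on both substrates, looking for a gain on walls alone. That much protein swamps 235 nm readings, so use the uronic acid assay for walls and reducing ends for dissolved pectin, with BSA-matched blanks and standards.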